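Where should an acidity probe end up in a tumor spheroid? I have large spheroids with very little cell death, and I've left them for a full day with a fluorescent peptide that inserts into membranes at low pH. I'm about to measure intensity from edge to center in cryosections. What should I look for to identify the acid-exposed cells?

Your signal builds in two ways: peptide adsorbs near the surface, and it inserts wherever conditions are acidic, apparently remaining there. With 2 µM pHLIP variant 3 for about 24 hours, that retention outweighs poor penetration, so the intuitive inward decline is the wrong expectation. Look for a moderately lit edge, a minimum about 50-100 µm in, and a far stronger center. Count the inner rise as acidic wherever the non-inserting control, K-pHLIP, stays low. Check your own profiles, because this is documented for just one colorectal line.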